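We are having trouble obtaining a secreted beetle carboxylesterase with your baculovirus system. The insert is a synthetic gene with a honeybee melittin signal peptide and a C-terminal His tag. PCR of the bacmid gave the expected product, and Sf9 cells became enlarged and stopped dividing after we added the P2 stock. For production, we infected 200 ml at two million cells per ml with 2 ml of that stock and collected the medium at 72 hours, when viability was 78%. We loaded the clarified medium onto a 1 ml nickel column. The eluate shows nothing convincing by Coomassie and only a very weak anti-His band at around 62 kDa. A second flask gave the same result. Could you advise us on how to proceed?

The likeliest problem is loading the medium directly onto nickel. Insect media are acidic, around pH 6.2, and contain components that compete for or strip the metal. Your cells sound well infected, and the weak band suggests that some protein is being made.

To locate the loss, run an anti-His blot of untreated medium, flow-through, eluate and soluble and insoluble cell fractions, loading equivalent culture volumes alongside a His-tagged control. A small fresh infection will do if you kept none. Also assay activity with 1-naphthyl acetate, which does not depend on the tag, using a control culture for background.

1. If the protein is in both medium and flow-through, capture is failing. Concentrate and exchange into 20 mM phosphate, 300 mM NaCl, then bring to pH 7.8 with 10 mM imidazole, filter and load at 1 ml/min. Exchange first, because raising the pH of raw medium causes precipitation. A nickel resin designed to resist stripping is a convenient alternative for direct loading.

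2. If it is mostly in the cells, folding or secretion is limiting. Check that the native signal peptide was removed and that no membrane anchor or ER retention signal remains. Try expression at 21 to 24 °C with a later harvest, or purify from the lysate if the enzyme is soluble and active.

3. If there is little anywhere, titre the stock and compare multiplicities of 1 and 5, sampling at 48, 72 and 96 hours. High Five cells often secrete more. If all conditions are poor, compare the source protein sequence with independent data from the same beetle and with homologues, since synthesis copies any database error and even a small one, such as a lost cysteine, can impair expression. If the sequence holds up, remake the virus from another verified bacmid colony.

4. If the medium has good activity but little His signal, the tag may be clipped. Move it to just after the signal peptide, or purify by ion exchange, following activity.

I would start by exchanging 50 ml of medium or saved flow-through and loading it onto fresh or recharged resin, since your present column may already be stripped, particularly if it has turned pale.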